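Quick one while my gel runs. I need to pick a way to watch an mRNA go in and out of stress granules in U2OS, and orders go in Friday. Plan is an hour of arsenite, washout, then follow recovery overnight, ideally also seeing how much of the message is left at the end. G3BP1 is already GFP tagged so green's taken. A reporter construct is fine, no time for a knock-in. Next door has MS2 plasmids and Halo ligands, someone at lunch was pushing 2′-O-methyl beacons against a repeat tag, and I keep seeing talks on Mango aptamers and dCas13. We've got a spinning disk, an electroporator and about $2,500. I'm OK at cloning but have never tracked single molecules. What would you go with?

Go with MS2 and Halo. It lasts overnight and the parts are next door. Beacons tend to miss transcripts by morning, and high doses can raise the reporter's mRNA level in some lines, either of which would skew how much seems to be left. Mango and dCas13 need more optimization.

- Put 24 MS2 loops, ideally the degradable MBSV6 version, in a doxycycline-inducible reporter's 3′ UTR. Grow it in Stbl3 at 30°C.
- Express NLS-MCP-Halo stably, sort dim cells, and label with 100 nM JF646 ligand for 30 minutes.
- Wash out doxycycline before adding 0.5 mM arsenite, so new transcription doesn't mask decay.
- Take short movies at 50 to 100 ms per frame during stress and early recovery, then stacks every 30 minutes.

By Friday, order any missing Tet components and coding-region smFISH probes. Use those on prestress and endpoint dishes, including unstressed controls, because bleaching mimics RNA loss.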